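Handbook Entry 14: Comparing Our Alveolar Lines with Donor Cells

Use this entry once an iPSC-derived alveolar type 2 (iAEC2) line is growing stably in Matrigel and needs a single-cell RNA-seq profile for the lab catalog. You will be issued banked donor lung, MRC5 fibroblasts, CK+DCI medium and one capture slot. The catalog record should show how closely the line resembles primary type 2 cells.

MRC5 fibroblasts sustain primary cells, yet within a week they shift iAEC2 profiles toward lower SFTPC, with a KRT17-positive transitional subset.

1. Start primary cocultures about 21 days before your slot, because they grow slowly.
2. Start iAEC2s about seven days before, without fibroblasts, because coculture would understate their similarity to donor cells.
3. Capture both together at comparable confluence to limit batch and density effects. Record the differing feeders and durations.

Supporting evidence is limited, so first pilot each line's growth and its SFTPC and KRT17 response to fibroblasts.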